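Does everything in a sample belong to the thing named on the tube? The brain pigment neuromelanin barely dissolves, so loosely associated trace compounds stand out in the NMR spectrum of its first extract and get assigned to the pigment. Extracting the same pellet repeatedly shows which peaks wash away.

Likewise, colonies grown from a ground-up lymph node include bacteria from its capsule and attached vessels, exaggerating entry into the immune tissue. Stained sections show where they really sit. Each measurement adds outsiders to the structure's account.

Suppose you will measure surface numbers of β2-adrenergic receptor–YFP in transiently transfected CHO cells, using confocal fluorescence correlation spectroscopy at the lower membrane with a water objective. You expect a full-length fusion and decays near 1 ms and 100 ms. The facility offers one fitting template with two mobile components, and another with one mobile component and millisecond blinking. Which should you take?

Here too the sample is bigger than its label suggests, since a 2 µm focus surrounds a 10 nm membrane.

| Target | What is sampled | What comes along |
|---|---|---|
| Pigment | First extract | Loose compounds |
| Immune tissue | Whole node | Peripheral bacteria |
| Plasma membrane | Whole focus | Intracellular receptors |

The second template has nowhere to put intracellular receptors. It counts them as surface molecules and turns their movement into an inflated dark fraction.

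Take the first, because full-length receptor on internal membranes can produce the 1 ms decay with no free YFP at all. You cannot extract or section away a living cell's interior, so the model has to do the separating. Make the slow component 2D and the fast one 3D, and multiply their sum by a photophysics term initialised at 5–10 µs. Compare the templates by weighted residuals, as adjusted R² can favour the wrong one. Then test a few cells at twice the pinhole diameter, which should prolong a diffusive decay and leave blinking almost unchanged.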